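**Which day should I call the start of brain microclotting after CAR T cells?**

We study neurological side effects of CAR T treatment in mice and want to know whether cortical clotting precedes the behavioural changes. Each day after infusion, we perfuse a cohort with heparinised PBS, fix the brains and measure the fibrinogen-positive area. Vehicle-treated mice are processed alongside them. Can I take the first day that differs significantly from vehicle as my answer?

**Best answer**

That day tells you when deposits firm enough to survive a flush became detectable. Earlier coagula may be travelling, loosely attached or short-lived, and heparinised PBS will probably carry them away. Your vehicle group cannot reveal the loss, and a late date could reverse your order of events. You need a measurement made without perfusion.

1. Assign treated and vehicle mice to live imaging at your earliest times, with no heparin pretreatment.
2. Give 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, both 48 and 24 hours before imaging. Mark the plasma with 2% Evans blue at 4 mL/kg intraperitoneally.
3. Under anaesthesia, thin the skull, with pauses and irrigation to prevent heat damage.
4. Acquire two-photon stacks at four to six locations, plus recordings of 15–45 minutes to capture brief events.
5. Look for bright aggregates against the dim circulating label. Tally moving and stationary ones separately, and note dark segments without flow, which might hold unlabelled clots.
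6. Then perfuse and stain the same brains. If coagula were visible in life but the sections lack them, your histology misses that stage.

If you cannot image, add unperfused mice on each day. Decapitate under deep anaesthesia, quickly remove and halve the brain, and leave it in cold 4% paraformaldehyde for about 24 hours before cryoprotecting. Fibrinogen antibodies will stain the retained plasma, so count discrete aggregates confirmed with a fibrin-specific or platelet marker. Set thresholds on unperfused vehicle brains with an equal delay to fixation, to allow for clotting after death.

Compare each preparation with its own controls, using mice as replicates. Give separate dates for the first coagula and the first flush-resistant deposits, and sample sooner if your first time point is positive.

The evidence for washout is thin and indirect, so step 6 matters. Immersion fixation needs a pilot, and anything below superficial cortex still needs sections.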